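Soft specimens can shift, contract or stick together during the very treatments intended to hold them still. Muscle prepared in Technovit resin illustrates this. Its filaments remain ordered enough to produce X-ray peaks, but their spacing can fall to roughly 70% of its original value. Only comparison with untreated tissue reveals how much the preparation has contributed.

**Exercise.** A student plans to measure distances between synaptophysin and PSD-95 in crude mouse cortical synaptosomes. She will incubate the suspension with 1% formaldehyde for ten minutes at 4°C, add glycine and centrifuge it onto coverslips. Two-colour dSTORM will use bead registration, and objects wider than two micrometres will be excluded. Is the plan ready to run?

**Solution.** All her geometry comes from one chemical preparation, so any rearrangement it causes will look like anatomy. Her fixative stands where embedding stood, and her marker distances replace filament spacings. The danger here is that unrelated presynaptic and postsynaptic particles become joined. Such pairs can pass her size cutoff and contribute distances from synapses that never existed.

Although formaldehyde alone suits muscle, it clumps suspended synaptosomes under exactly these conditions, probably because its reactions reverse and resist full quenching. She should revise the plan.

She should suspend the particles in ice-cold PBS, without Tris, and add the crosslinker EGS to 2–2.5 mM from a fresh 100 mM stock in dry DMSO. After ten minutes, she should quench with 50 mM glycine for 30 minutes at 4°C. Being negatively charged, synaptosomes bind positively charged polylysine glass within an hour, needing neither centrifugation nor crosslinking to the surface.

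Aggregation also occurs before fixation, so she should limit pelleting and delays. Before accepting any distances, she should process a mixture of separately dyed aliquots and look for double-positive particles.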